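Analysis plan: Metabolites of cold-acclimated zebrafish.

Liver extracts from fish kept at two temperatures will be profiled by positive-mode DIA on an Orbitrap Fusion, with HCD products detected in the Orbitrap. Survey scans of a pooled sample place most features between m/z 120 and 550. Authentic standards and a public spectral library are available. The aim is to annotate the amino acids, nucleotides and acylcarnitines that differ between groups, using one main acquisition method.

The provisional MS2 first mass will be m/z 85. The useful upper limit on this instrument is approximately 5 × first mass, or about 425. The customary 50, suitable on a Q Exactive, would lower it to about 250 and deprive larger metabolites of the heavy fragments needed for annotation.

A supplementary injection starting at 50 will recover small diagnostic ions for precursors under 250. Where an essential fragment lies well above 425, we will test a start near its m/z divided by five.

Because support for this ratio is limited and inconsistent between laboratories, the analyst will verify it beforehand. Standards spanning the mass range will be acquired from 50, 70, 85 and 100 at constant collision energy and ion filling settings. The lowest start that preserves the absolute intensities of the required heavy fragments and precursors will be adopted.

Only then will collision energy be tuned, beginning with normalized steps of 10, 30 and 50%. Final spectra will be compared head-to-tail with references over the shared range, with heavier compounds reviewed separately.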